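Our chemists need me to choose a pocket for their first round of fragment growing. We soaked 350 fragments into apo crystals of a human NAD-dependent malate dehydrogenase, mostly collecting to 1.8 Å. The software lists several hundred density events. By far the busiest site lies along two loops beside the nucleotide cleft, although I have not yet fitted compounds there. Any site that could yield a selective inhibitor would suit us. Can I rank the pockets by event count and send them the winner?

Hold the ranking, because your busiest site may contain no fragments. PanDDA flags departures from the average map, and loops left mobile by missing NAD can generate these in crystal after crystal, however good the resolution.

Check those loops for weak density and high B-factors, complete the ground-state model, and analyze about 40 solvent-only crystals. Events recurring there cannot be library compounds.

Unless that background is clean, repeat the screen with crystals grown in saturating NAD. Start with 5 mM in the protein stock, without substrate or inhibitor. Aim for L/(L + Kd) above 0.95, where L is free NAD in the drop. Confirm that NAD and loop order survive a mock soak, supplementing the soak if needed. Support for this remedy is narrow, so verify it with a fresh pilot before resoaking everything. You lose the NAD pocket, but that is a poor place to seek selectivity.

Then rank pockets by distinct, convincingly modeled fragments and their room for growth. Assay the follow-up compounds, since binding does not establish inhibition.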